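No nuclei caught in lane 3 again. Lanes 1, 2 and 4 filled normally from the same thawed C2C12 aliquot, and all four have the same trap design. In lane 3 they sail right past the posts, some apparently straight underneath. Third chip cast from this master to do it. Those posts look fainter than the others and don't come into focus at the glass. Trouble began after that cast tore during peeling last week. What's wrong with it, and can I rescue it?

The torn cast probably left PDMS in the master's lane 3 post holes. New posts therefore come out short and miss the glass, letting nuclei underneath. Those chips won't recover, but the master may.

- Confirm by inspecting the holes under reflected light, or slice a spare cast and compare post heights.
- Pour fresh PDMS, degas thoroughly, cure fully and peel slowly. Two or three rounds may pull the plugs out.
- If they stay, try a silicone remover, testing an unused area first because it can lift SU-8. Avoid needles and sonication.
- Resilanise only after clearing the holes, so the plugs can stick to the cleaning casts.

Meanwhile, use lanes 1, 2 and 4. If the resist itself is damaged, lane 3 needs a new master.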